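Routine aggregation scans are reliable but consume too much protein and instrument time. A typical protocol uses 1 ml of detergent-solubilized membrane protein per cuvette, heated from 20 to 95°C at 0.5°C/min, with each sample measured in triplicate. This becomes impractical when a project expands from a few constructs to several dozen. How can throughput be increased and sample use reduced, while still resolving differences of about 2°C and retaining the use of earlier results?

I'd move to nanoDSF with backreflection detection, which follows aggregation and unfolding in up to 48 capillaries of 10 µl each.

1. Start at your previous protein concentration if the signal allows, otherwise at 0.5 to 1 mg/ml for all constructs. Keep the buffer, detergent concentration and 0.5°C/min ramp, since aggregation temperatures depend on these, and seal the capillaries.
2. Run six to eight previously measured constructs spanning your range, and compare aggregation midpoints to calibrate against the old results. If you need more protein, calibrate at the new concentrations. Scaling up detergent to match the old ratio may not preserve the midpoint, because their effects need not cancel.
3. Keep triplicates and include a reference in every run. A standard deviation of about 0.5°C will resolve 2°C.

That gives 15 constructs plus the reference in 2.5 hours. Plate DLS is a good alternative if turbidity is weak. Without new instruments, use 100 µl cuvettes of the correct beam height in a multicell holder.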